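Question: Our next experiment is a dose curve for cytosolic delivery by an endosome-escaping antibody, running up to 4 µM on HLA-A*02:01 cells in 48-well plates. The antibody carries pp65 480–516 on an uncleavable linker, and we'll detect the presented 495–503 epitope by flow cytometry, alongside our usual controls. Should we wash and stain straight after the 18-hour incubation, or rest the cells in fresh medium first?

Best answer: Reading delivery from cells just bathed in the cargo does raise a question, since material left on the exterior often gets booked as having gone in. With epitope fusions, that happens when the construct terminates at the epitope's C-terminal anchor. It can then occupy surface MHC-I directly, and the stain reports delivery that never occurred.

That requires a finished C-terminus, which yours doesn't have. Your epitope stops at 503 and your insert continues to 516. Those 13 native residues block surface loading and are long enough to be removed after the fusion reaches the cytosol. Antibody simply sitting on its receptor is invisible to a peptide–MHC stain, so a rest has no such background to clear. Wash and stain at 18 hours as usual.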